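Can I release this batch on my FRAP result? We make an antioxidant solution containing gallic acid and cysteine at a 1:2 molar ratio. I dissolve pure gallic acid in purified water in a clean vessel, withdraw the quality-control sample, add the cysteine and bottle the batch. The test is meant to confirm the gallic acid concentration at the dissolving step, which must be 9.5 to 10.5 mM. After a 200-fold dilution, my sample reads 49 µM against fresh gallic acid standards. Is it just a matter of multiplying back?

Yes. Multiplying 49 µM by 200 gives 9,800 µM, or 9.8 mM, which meets your specification.

This pair of ingredients does cause trouble when both are present in the assay tube. Cysteine is a small thiol, and at twice the molar amount of gallic acid it can roughly double the FRAP reading, even though it contributes little by itself. Measuring the phenol in that situation requires masking the thiol first.

What settles your case is the order of operations. You withdraw the sample before the cysteine goes in, so the liquid you assay contains only gallic acid and water, just like your standards. Whatever enters the vessel afterwards cannot affect that tube. You have no reason to apply a correction, use a masking agent or change assays.

Make the routine checks that the blank is normal, that replicates agree, and that the diluted sample falls within the calibration range. Samples and standards should also share the same incubation time and temperature. If those are in order, record 9.8 mM for the dissolving step and sign off this test.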